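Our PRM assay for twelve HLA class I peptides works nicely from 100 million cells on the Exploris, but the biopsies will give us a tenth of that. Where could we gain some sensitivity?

I'd start with longer fill times and a smaller-scale preparation, since ion counts and surface losses usually set the limit.

1. Schedule the targets and try 120,000 resolution with about 250 ms maximum injection time, a high AGC target and 1 m/z isolation. Keep eight or so points across each peak.
2. Scale down to 10 to 20 µL of crosslinked antibody beads and 0.5 to 1 mL of lysate. Use low-bind plastic, minimise transfers, desalt on a StageTip and avoid drying completely.
3. Inject nearly everything at once. If you currently load a fifth of the eluate, that alone recovers half of your starting signal.
4. Optimise charge state and collision energy for each synthetic peptide, because non-tryptic peptides vary widely. Infuse them, sweep NCE from 4 to 42 in steps of 2, and maximise the fifth strongest fragment's intensity. Start with precursors whose charge exceeds their count of Arg, Lys and His. These can give several strong fragments at an optimum as low as the mid-teens, probably because the spare proton promotes backbone cleavage.
5. Use a 50 to 75 µm column at 100 to 200 nL/min for better ionisation.

If background still dominates, try FAIMS with voltages tuned per peptide. If overlapping windows limit fill time, triggering on heavy standards with SureQuant helps.

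Rehearse with 10 million cells and then spare tissue, which often yields less HLA than cultured cells. Add heavy standards before cleanup in one replicate and afterwards in another to measure that loss. Run them alone too, as trace light contamination can mimic a positive at these levels.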